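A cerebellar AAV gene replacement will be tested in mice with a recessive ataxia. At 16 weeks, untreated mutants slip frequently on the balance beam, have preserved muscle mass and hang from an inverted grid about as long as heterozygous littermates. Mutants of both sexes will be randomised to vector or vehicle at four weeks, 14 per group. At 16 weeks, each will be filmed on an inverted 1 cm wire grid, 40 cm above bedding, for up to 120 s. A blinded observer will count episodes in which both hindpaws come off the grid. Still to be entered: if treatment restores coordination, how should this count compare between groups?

The expected direction depends on what makes a mouse take both hindpaws off an inverted grid. Weakness is one cause, but preserved muscle mass and near-normal hanging times leave little strength deficit for treatment to correct. Unequal observation time is another possible influence, since an animal that falls early has fewer chances to score. Similar hanging times make a large bias from this source unlikely, and randomisation should broadly balance the effects of sex and body weight.

Misplaced steps could raise the count in vehicle-treated mutants, as they do on the beam. However, a 1 cm mesh offers a hold almost wherever a paw lands, and hooked digits can maintain that hold with little balance or timing. A placement error would also usually involve one paw, whereas the scored event requires both. Frequent beam slips therefore need not translate into frequent episodes here.

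The harder problem is that the event is not necessarily an error. Capable mice travel across an inverted grid, turn, let their hindquarters swing free and reach downwards before regaining their footing. An ataxic mouse with normal strength can achieve the same hanging time by staying still with all four paws fastened. Restoring coordination could thus remove some accidental releases while adding voluntary ones. A blinded observer would count both faithfully, and nothing in the existing observations establishes that untreated mutants have an excess of these episodes to begin with.

The entry should read that successful treatment is not expected reliably to lower the count, and that vector-treated mice may well score higher than vehicle-treated mice because they move more freely. Confidence in an actual increase is only modest, but confidence that this count cannot establish rescue alone is high. It will be treated as exploratory, with balance beam slips at 16 weeks serving as the coordination endpoint. Time spent moving will be scored from the same films so that any difference can be interpreted.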